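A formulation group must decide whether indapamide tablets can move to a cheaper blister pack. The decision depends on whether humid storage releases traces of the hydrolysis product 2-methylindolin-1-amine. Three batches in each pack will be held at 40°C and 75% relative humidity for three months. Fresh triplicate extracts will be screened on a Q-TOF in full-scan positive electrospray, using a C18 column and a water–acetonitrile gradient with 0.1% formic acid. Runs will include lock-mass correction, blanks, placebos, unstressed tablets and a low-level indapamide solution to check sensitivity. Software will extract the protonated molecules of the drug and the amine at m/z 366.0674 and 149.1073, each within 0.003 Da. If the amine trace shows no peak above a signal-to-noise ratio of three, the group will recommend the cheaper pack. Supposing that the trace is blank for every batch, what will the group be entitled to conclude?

A tablet containing 2.5 mg of indapamide would release about 1 µg of amine if 0.1% of the drug hydrolysed. Extracted into 25 mL, that gives 40 ng/mL, which a Q-TOF should readily see for a compound that behaves well. The screen is therefore plausible, provided the amine reaches the detector as the expected ion.

Could the mass window miss it? The value 149.1073 is correct for protonated C9H12N2, and 0.003 Da is about 20 ppm, generous with lock-mass correction. Blanks and placebos address contamination. Fragmentation of the drug in the source could add a misleading peak, but could not explain an absent one.

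Now consider the structure. This amine is an aryl hydrazine, with a weak nitrogen to nitrogen bond and a tendency to oxidise. In the source it could lose ammonia to give m/z 132.081, form a radical cation at 148.099, or oxidise to an ion at 147.092. Even the nearest of these lies over 300 times the tolerance from the target. Plenty of amine could thus enter the instrument while the chosen trace stayed flat. The indapamide check cannot exclude this, because acylation makes that nitrogen behave differently, and the drug will probably elute later, under different suppression from excipients.

There is also the question of survival. One microgram of a reactive hydrazine may spend three months beside tens of milligrams of lactose, if that is the filler. This is a molar excess of reducing sugar of ten thousandfold or more, so the amine could be consumed as it forms. Fresh extracts cannot undo that, and replicates would all share the loss.

The group may conclude only that no ion was detected at 149.1073. A false negative is a substantial risk, though the structure alone cannot tell us that it will occur.

The recommendation should wait until authentic amine has been used to establish its actual ions and retention time, and has been recovered from spiked tablets at the level that would reject the pack. As a precaution against loss during storage, the group should also compare both packs for the more stable hydrolysis partner, 4-chloro-3-sulfamoylbenzoic acid.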